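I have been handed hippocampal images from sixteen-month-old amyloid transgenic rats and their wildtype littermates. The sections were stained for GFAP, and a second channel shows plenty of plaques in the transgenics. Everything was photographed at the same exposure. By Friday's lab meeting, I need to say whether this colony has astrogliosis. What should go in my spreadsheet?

One hippocampal percentage won't do. Astrocytes can gain GFAP around plaques and lose it elsewhere, pulling total coverage below wildtype despite focal gliosis. I'll threshold once, then size-filter that mask, starting at 1400 µm² and tuning on pilot images until most lone astrocytes disappear. For each rat and subregion, I'll report positive area (total coverage) and retained area (clustered coverage) as percentages of region area, since they can move oppositely. Mouse findings are mixed and rats may differ, so I'll check overlays and nearby cutoffs before trusting either direction.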